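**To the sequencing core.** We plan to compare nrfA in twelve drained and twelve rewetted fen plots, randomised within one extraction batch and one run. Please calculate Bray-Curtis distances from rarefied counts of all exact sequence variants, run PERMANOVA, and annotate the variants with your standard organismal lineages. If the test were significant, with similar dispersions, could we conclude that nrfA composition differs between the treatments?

**Reply.** A batch effect would be the first suspect, but you are randomising within a single batch. The other thing I noticed is that host names will be attached to a gene with its own separate ancestry. Close matches then have conflicting labels, which probably splits the classifier's support. Many of your variants may indeed read only as Bacteria, and a comparison of named groups would call for clade prefixes at every rank.

To affect a result, however, those names must be used to pool or discard sequences. Your distances use every variant's own count, with no greedy clustering either, and would be identical if we erased the annotations.

So yes, that result would support a difference in nrfA composition. We'll run the standard pipeline as requested.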